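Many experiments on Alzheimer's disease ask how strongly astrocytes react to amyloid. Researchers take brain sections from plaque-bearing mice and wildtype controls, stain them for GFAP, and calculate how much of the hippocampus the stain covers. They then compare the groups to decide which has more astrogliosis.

That figure can rank diseased mice below controls, because GFAP may fade between plaques while accumulating around them. So measure clustered coverage too. Take the same thresholded mask and keep only large connected patches, starting near 1400 µm² and fixing the cutoff on pilot images. Express both the original and the retained area as percentages of region area, per animal, and report them for each subregion. More clustered staining without more total staining suggests focal astrogliosis. Laboratories disagree about whether totals fall, so check both measures against your own images.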